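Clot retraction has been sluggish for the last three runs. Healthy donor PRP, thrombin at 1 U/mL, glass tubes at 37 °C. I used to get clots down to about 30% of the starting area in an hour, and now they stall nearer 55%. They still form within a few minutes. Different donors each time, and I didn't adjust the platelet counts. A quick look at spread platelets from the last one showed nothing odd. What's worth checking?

With three donors affected, I'd suspect the PRP preparation or a shared reagent first. Normal spreading doesn't rule out either.

1. Low platelet counts are my best bet. Check whether the centrifuge, spin or brake setting has changed. Spin at 150 to 200 g for 15 minutes at room temperature without the brake, then adjust to 200 to 250 million/mL with autologous platelet-poor plasma.
2. The thrombin may have weakened, since 1 U/mL usually gels PRP within about a minute. Try a fresh stock, kept in single-use aliquots.
3. Clots may be sticking to a new batch of glass. Free the edges gently just after gelling, or use siliconised tubes.
4. Platelets may be losing function while they wait. Keep PRP capped at room temperature and use it within three hours.

On the next donor, count the PRP and compare old and fresh thrombin, each with and without freeing the clot, in duplicate. Photograph every 15 minutes for two hours to distinguish slow retraction from a true plateau, and weigh the expelled serum as a second readout. Check the bath with a thermometer too.

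If all remain poor at a normal count, check the anticoagulant and any calcium addition against your earlier runs, ask about recent aspirin or NSAIDs, and recall a donor who previously retracted well.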